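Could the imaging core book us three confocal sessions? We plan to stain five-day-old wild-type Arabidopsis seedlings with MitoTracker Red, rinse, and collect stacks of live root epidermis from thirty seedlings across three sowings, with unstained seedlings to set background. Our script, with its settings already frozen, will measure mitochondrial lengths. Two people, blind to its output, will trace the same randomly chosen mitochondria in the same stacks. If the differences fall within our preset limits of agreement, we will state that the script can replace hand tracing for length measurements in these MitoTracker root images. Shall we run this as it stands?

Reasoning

The claim is only that a script and human tracers get the same lengths from the same images, so I need to look for something that could make that agreement misleading.

My first thought is the dye. MitoTracker Red uptake depends on membrane potential, and staining or illumination can alter mitochondrial shape. That would matter for a statement about native morphology, but here both methods see the same mitochondria, altered or otherwise. Uneven labelling and background are part of the images the script is meant to handle, and the unstained seedlings account for autofluorescence.

Movement is the next possibility. Plant mitochondria stream quickly enough to be smeared or duplicated between slices, and the smallest are close to the resolution limit. Both effects could distort true length, but the tracers and script receive identical pixels. If they interpret a blurred object differently, the comparison will expose that disagreement, which is its purpose.

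Could the validation be circular? The settings are frozen, the tracers are blind, the mitochondria are chosen randomly and the limits are preset, so there is little room to tune the result. Having two tracers also shows how much hand tracing disagrees with itself. Mitochondria within a seedling are not independent, but thirty seedlings across three sowings provide reasonable replication for an ordinary agreement analysis that respects that grouping.

That leaves overreach. Agreement in wild-type root epidermis would not establish performance in a mutant with tangled networks or with another label, but the proposed statement is already confined to these images.

I am fairly confident that nothing here calls for a change. Yes, book the three sessions and run it as it stands. If the differences fall within the preset limits, the statement is justified as worded.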